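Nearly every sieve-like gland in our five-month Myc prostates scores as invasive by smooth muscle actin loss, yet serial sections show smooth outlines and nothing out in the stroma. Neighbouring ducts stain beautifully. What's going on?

These are most likely cribriform high-grade PIN, and the actin rule is overcalling invasion. In Myc mice, these glands often lose nearly all their smooth muscle while the epithelium stays confined and keeps some basal cells. Smooth outlines and empty stroma through serial sections support that, as does the age. The neighbouring ducts show only that the stain works.

To confirm, take about ten of these glands and stain adjacent sections with H&E, p63 or keratin 5, and laminin or collagen IV, using benign ducts as positive controls. Residual flattened basal cells with a continuous basement membrane support an in situ lesion. Basal cells can be sparse in PIN, so check another level if you find none. Their absence alone doesn't establish cancer.

You may also be missing a very thin actin rim if exposure or thresholds were set on normal ducts. Look at 40x, with a longer exposure if you use fluorescence, before cutting anything new.

Then rescore, requiring both infiltration and complete loss of basal cells for definite carcinoma. List single cells, small nests or irregular tongues extending into the stroma separately as apparent microinvasion, noting whether basal cells remain. A stromal reaction is supportive, but don't require striking nucleoli, since early invasion can look less atypical than PIN. Record actin separately as intact, attenuated or absent, so your existing work remains useful. Early invasion can occur around this age in Hi-Myc mice (nearer a year in Lo-Myc), so send any ragged or budding glands to a mouse pathologist, and include an older tumour with definite invasion as a reference if you have one.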